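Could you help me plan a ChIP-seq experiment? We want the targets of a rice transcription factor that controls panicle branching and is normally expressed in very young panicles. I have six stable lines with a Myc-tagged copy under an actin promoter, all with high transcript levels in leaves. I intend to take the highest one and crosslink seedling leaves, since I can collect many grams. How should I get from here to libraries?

First establish which tissue contains the protein, because everything downstream depends on having something to precipitate. A constitutively transcribed factor can be degraded in leaves yet accumulate where its own gene is normally active. Your leaf libraries could contain only background.

1. Blot young panicles beside leaves from two lines, with matching wild-type tissues. Transfected protoplasts provide a positive control, although their high plasmid dose means they cannot vouch for stable leaves.
2. If leaves are blank, incubate protoplasts made from them in 50 µM MG132 or DMSO, sampling at zero, two and four hours. An inhibitor-dependent band points to the proteasome. Putting MG132 in the chromatin buffer cannot restore protein lost before harvest.
3. Select your line by blotting the successful tissue at a single stage, keeping siblings for seed.
4. Confirm that the fusion complements the mutant, since tags can weaken activity.
5. Pool that tissue for ChIP, including input and wild-type controls.

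Native expression is only a first guide for an untested factor. If leaves give reliable bands they are usable, though panicles better suit your biological question.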